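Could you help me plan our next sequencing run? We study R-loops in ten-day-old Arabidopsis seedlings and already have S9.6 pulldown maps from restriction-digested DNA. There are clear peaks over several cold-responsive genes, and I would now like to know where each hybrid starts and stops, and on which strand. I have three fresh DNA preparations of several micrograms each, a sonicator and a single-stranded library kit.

Your most important decision is the enzyme, and you should use mung bean nuclease. Your present peak edges mostly reflect restriction sites. Mung bean nuclease instead removes the displaced strand and cuts where hybrid meets duplex, while leaving the hybrid largely intact for pulldown.

Please don't substitute S1. Although it cuts readily opposite nicks, at the same unit dose it gives shifted boundaries, weaker enrichment and less faithful strand-specific maps. A short incubation is no assured remedy. It might work under other conditions, but you would have to demonstrate that on a known junction.

1. Set aside DNA from each preparation for an RNase H-pretreated control and a parallel restriction library.
2. Digest the experimental and RNase H-treated portions with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. This dose applies to TaKaRa enzyme. If your supplier or DNA load changes, titrate around it for sharper edges without loss of known peaks.
3. Extract with phenol-chloroform and sonicate to about 250 bp.
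4. Immunoprecipitate with S9.6, make single-stranded DNA libraries and sequence them.
5. Call boundaries on each strand where read starts pile up. Isolated starts may simply be sonication breaks.
6. Check that RNase H erases the signal. Your new peaks should share loci and strands with the restriction library, usually be shorter, and have far fewer edges within 5 bp of restriction sites.
7. Build a synthetic half R-loop with a known junction. Digest 10 ng with 20 U for ten minutes at 37 °C, then immunoprecipitate and sequence it. The first bases of reads should collect at that junction.

Report your coordinates as averages across cells. Evidence for near-single-nucleotide accuracy is thin, so step 7 is worth the effort, especially since both of your genomic maps depend on the same antibody.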